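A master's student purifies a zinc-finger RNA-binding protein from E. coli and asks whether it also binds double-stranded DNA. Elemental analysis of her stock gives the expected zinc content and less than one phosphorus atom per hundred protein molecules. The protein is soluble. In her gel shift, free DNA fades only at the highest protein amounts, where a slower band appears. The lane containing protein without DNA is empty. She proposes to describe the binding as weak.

**Question 1. When can a gel shift understate DNA binding by a protein of this kind?**

It can do so when bacterial RNA comes through purification with the protein, probably covering the surface that DNA would use. Even boiling in SDS and gel purification may leave RNA behind. Such a stock calls for comparing RNase-treated and mock-treated portions before interpreting a poor shift.

**Question 2. Which observation settles whether that applies here?**

The phosphorus measurement settles it. RNA contains one phosphorus atom per nucleotide, so her stock holds less than one nucleotide per hundred protein molecules. That is far too little to occupy a meaningful share of the protein, and digestion would uncover no hidden activity.

**Question 3. How should she proceed?**

She should read the gel in the normal way. Probe loss depends on protein amount, and the slower band requires added DNA, so weak binding in vitro is a fair description. She can extend the titration upward to span the shift and report the conditions, without claiming sequence preference or a role in cells.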